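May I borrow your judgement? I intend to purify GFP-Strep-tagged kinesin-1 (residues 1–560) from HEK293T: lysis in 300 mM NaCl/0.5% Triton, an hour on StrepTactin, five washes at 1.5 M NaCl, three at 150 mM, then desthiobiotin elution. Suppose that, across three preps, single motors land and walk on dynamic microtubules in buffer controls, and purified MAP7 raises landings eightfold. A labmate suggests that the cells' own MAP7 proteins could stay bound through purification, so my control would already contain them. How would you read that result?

Let me follow the cells' own MAP7 through the prep. The 1–560 construct includes the stalk region that binds MAP7 proteins, so some could be attached in the lysate. However, overexpressed kinesin probably outnumbers them considerably, and lysis in 300 mM salt dilutes and weakens the complexes. Much of the MAP7 should leave with the debris or flow-through.

What remains then meets five washes at 1.5 M NaCl. The kinesin interaction is reversible and fairly modest in affinity, and that much salt should disrupt its electrostatic contacts, as well as MAP7 binding to any accompanying tubulin. Each wash removes whatever has dissociated, while the Strep tag holds. Returning to 150 mM cannot restore protein already washed away, and desthiobiotin preferentially releases the tagged motor. Finally, I dilute that eluate to single-molecule concentrations, which favours further dissociation and leaves very little MAP7 to decorate microtubules.

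Could a tiny surviving fraction still account for the control landings, given that I only count motors that land? It would need to stay bound through both the washes and the dilution, which seems unlikely. Nor do I need it to explain the observation, because truncated kinesin-1 binds and walks on bare microtubules by itself. And if some MAP7 did persist, it would most plausibly raise the baseline and shrink the measured stimulation. It would not create an eightfold response to added protein.

I would therefore read the result at face value: this kinesin has intrinsic landing and walking activity, and MAP7 increases its landing rate about eightfold under your conditions. Your labmate's carryover is unlikely to be significant after those washes. Mass spectrometry or immunoblotting of the eluate for MAP7-family proteins would document that if you want to call the prep MAP7-free, but the stimulation result does not depend on it.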